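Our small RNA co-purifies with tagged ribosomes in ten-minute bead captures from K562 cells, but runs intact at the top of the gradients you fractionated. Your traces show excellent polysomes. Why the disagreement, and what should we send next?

The likeliest explanation is that your RNA binds ribosomes reversibly and comes off in the gradient. Your capture takes ten minutes, whereas a spin takes hours and continually separates ribosomes from anything they release. The good polysomes and intact RNA argue against degradation.

It is also possible that only a small share is bound, which a capture would enrich but a gradient would barely show. Comparing the percentage of input recovered for your RNA and for 18S will help you estimate that share. Less likely, the RNA sticks to the beads or tag, or binds after lysis.

Please send these samples from one culture, with about 10–20 million cells each:

1. Prepare an untreated lysate in your exact capture buffer, and include the recipe. We can match its salt and magnesium in the gradient, since a buffer difference alone could strip the RNA.
2. Prepare crosslinked lysates, using 0.5, 1, 2 and 3% formaldehyde on cells in PBS for ten minutes at room temperature and quenching with 125 mM glycine. A labile RNA can need around 2%, well above usual polysome doses, though yours may differ. Fixed cells resist lysis, so wash promptly and sonicate in lysis buffer on ice (five 10-second bursts, about 30% output), which fixed polysomes survive.
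3. Include the input, unbound material and eluate from both tagged and untagged captures, so that specificity and recovery can be measured together.

Keep 100 µg/ml cycloheximide and RNase inhibitor in the lysates, clear them, snap freeze and ship on dry ice. When the fixed fractions come back, treat them with proteinase K and SDS, including about 45 minutes at 65°C, before extraction. Otherwise, crosslinked RNA can be lost at the interphase. Choose the dose where your RNA's share at 40S and heavier levels off, or the highest that still lyses efficiently. Broader peaks are expected and acceptable.

If fixation moves your RNA into ribosomal fractions while an unrelated small RNA stays on top and eIF3 stays concentrated at 40S, dissociation is the answer. Similar recovery from untagged cells would mean bead background. If the capture is specific but fixation changes nothing, we would try a short spin through a sucrose cushion, or psoralen crosslinking if you suspect pairing with rRNA.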